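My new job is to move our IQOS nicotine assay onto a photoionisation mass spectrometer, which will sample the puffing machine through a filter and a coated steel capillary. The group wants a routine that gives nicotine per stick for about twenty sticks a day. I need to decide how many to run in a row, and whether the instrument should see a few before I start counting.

Before excluding anything, I must run a dozen sticks from a clean capillary and new filter and plot two things against stick number. One is how far nicotine peaks behind a volatile such as acetaldehyde, and the other is its integrated yield with the whole tail. Then I'll clean the capillary, swap the filter and see whether a thirteenth stick looks like the first.

My reason is what IQOS does on FTIR. Nicotine keeps pace with the other gases for the opening sticks and then comes through later and later, presumably after sticking to the sampling path and evaporating again. Waiting before counting would sacrifice the promptest readings. I can't assume that carries over to coated steel and this detector, and reference cigarettes won't tell me, as they have no such growing delay. Peak height alone won't do either, because a lower peak can enclose the same area.

Flat plots will mean keeping all twenty. If they slope, my first attempt will be batches of four, cleaning and changing the filter between them. That would give me usable numbers, though perhaps no truer ones, so I'll book direct pad collections alongside and approve the routine if they agree.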